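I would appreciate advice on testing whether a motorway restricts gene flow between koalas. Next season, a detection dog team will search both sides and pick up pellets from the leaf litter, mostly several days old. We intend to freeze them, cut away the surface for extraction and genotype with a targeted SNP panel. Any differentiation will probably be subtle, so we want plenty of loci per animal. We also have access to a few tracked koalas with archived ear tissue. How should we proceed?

Settle the pellet handling before the survey, because missing genotypes will weaken your ability to see a small difference across the road. Even fresh koala pellets leave about two thirds of loci uncalled when frozen untreated and shaved. Washing them before freezing leaves about a sixth. That benefit is known for fresh pellets that never touched soil, and has not been established for old ones from the ground.

Run a pilot with matched pellets from your tracked animals, left on the litter as long as your survey samples will be. Freeze and shave one of each pair. Put the other in 800 µL of lysis buffer (the established recipe uses CD1 from PowerFecal Pro), invert 10 times and remove it. Freeze the wash immediately at −20°C and extract the liquid within a month.

Compare the fractions of loci uncalled, since total DNA includes microbes and food, and check the calls against the ear tissue. Use washing for the motorway survey if it calls more loci and agrees with tissue. Otherwise, keep your current method.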